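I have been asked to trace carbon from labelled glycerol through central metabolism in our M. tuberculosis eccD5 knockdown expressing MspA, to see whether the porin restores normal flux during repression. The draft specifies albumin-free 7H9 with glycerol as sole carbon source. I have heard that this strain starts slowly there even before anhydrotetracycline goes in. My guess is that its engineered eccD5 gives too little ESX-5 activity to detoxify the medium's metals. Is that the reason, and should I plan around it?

I should plan around it, although I cannot claim that explanation. The lag is real, and either zinc or copper at its normal 7H9 concentration inhibits this strain. Iron does not. Weak ESX-5 activity might be responsible, but nobody has shown that. The porin together with abnormal eccD5 expression, or something else about the construct, could be stressing the envelope instead. My choice of medium is the same whichever is true.

As drafted, the experiment would measure flux in cells experiencing both rescue and metal toxicity, and I could mistake the result for incomplete restoration. Wild type with MspA grows normally, so it would give no warning. Dropping just copper would probably fail, since zinc is inhibitory by itself.

First, I will make 7H9 base from components, leaving out the 1 mg/L ZnSO4·7H2O, 1 mg/L CuSO4·5H2O and 40 mg/L ferric ammonium citrate. It gets 0.5% glycerol and 0.01% tyloxapol, with no sodium citrate or albumin-dextrose.

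Second, before spending any label, I will grow the unrepressed porin and empty-vector knockdowns in this medium and the standard one, under the same antibiotics, to confirm how our stocks behave.

Third, I will follow both knockdowns and wild type in the modified medium with and without 100 ng/mL anhydrotetracycline. There the porin strain grows about as well as wild type either way, while repression still inhibits the empty-vector strain. Wild type is slower and levels off lower, so my reference must come from this same medium.

Fourth, if I cannot get enough biomass, I will try putting back 40 mg/L ferric ammonium citrate for every strain. It is tolerated, though I will have to see whether it helps.

Finally, I will choose labelling and harvest times from these new curves. I am rewriting the protocol so that every labelled culture grows without added zinc or copper.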